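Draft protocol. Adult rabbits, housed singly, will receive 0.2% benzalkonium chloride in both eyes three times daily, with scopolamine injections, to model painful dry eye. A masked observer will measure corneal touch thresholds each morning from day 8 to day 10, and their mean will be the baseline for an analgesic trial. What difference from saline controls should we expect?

Comments. This draft lets one early window stand for the whole of a prolonged exposure. Tissue that is freshly damaged can respond quite differently from tissue that has lived with the same insult for weeks, so an early measurement may even have the wrong sign.

Here the baseline could capture injured, unresponsive corneas, and you would conclude that the model produces no pain. Guinea pigs on these agents are nearly numb around day 10, probably from acute injury, yet hypersensitive by day 21 with dosing unchanged. For rabbits that course is only a suspicion, so establish it first.

1. Arrange veterinary monitoring and humane endpoints for ulcers.
2. Run a pilot of at least three weeks, with pre-induction readings and saline controls.
3. Repeat slit-lamp and touch examinations throughout, without treating early numbness as permanent.
4. Set the baseline where edema and ulcers have largely resolved, dry eye persists and sensitivity exceeds that of controls, if such a stage appears.
5. Continue both inducing agents during the analgesic trial.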